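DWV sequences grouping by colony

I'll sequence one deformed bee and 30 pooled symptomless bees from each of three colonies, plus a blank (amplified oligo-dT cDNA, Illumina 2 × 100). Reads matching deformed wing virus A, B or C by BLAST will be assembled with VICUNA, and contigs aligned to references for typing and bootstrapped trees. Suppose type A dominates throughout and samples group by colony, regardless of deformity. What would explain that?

The likeliest explanation is that each colony has its own circulating population of type A virus, shared by deformed and symptomless bees.

Nestmates acquire virus from the same mites, food and queen, and transmission within a colony is much more frequent than between colonies. Founder effects and drift therefore give each colony a recognisable consensus sequence. Deformity depends largely on viral load and timing, especially infection by Varroa during pupal development, so it needn't involve a distinct lineage.

Assembly from mixed variants can produce mosaic contigs, but that is unlikely to explain your pattern. Types A and B differ at roughly 15% of sites, or about 15 positions per 100-base read, and C is also well separated, so they are readily distinguished. A consensus assembler generally follows the abundant variant, and blending closely related A variants still yields type A. Assembly errors would also have little reason to pair each deformed bee with its own independently assembled nestmates.

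In these three colonies, the dominant sequence reflects where a bee lives.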